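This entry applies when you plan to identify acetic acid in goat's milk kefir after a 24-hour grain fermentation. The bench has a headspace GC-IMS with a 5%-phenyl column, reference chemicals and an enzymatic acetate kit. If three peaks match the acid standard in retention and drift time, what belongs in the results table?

Leave those peaks unassigned until you have checked this instrument, because laboratories' results differ.

1. Run acetic acid, ethyl acetate and diacetyl separately. On one setup, the latter two mimic three acid peaks, while kefir's acid can escape detection at hundreds of mg/L.
2. Examine similar kefirs with equal or higher assayed acid. If they lack the peaks, tentatively relabel those matching your aroma standards.
3. If diacetyl overlaps, separate it by heating the drift tube to about 120 °C where permitted, then recheck every standard. For persisting overlap, try a polar column.
4. Meanwhile, tabulate the kit's value.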